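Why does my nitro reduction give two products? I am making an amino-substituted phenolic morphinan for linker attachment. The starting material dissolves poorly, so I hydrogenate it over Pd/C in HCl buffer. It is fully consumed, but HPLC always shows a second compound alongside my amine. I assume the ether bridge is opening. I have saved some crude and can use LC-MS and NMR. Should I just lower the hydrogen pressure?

The HCl in your buffer is the detail that matters. Besides dissolving the substrate, it can supply chlorine and give you a monochlorinated amine. This is easy to overlook because Pd/C and hydrogen often remove chlorine from aromatic rings. Lowering the pressure leaves that source in place, so identify the compound first.

1. Calculate your amine's [M+H]⁺ and add 33.96, which corresponds to replacing hydrogen with chlorine. Ether opening would add only 2.02.

2. Run the crude by positive-ion LC-MS. Look for the calculated ion and a coeluting partner two units higher, about one-third as intense. The pair should normally elute separately from your amine. Avoid negative mode, where a simple chloride adduct of the amine gives the same pair.

3. Search also for over-reduced material at +2 and hydroxylamine at +16, and assign whatever the spectra support.

4. If you find the chlorinated compound, isolate it and record its proton NMR spectrum. The likely site is C-1 or C-2 of the electron-rich phenol ring. Either would leave a one-proton singlet in place of the two protons near 6.6–6.7 ppm. Integrate it, because the parent's two protons can also appear as a singlet.

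5. Remove that material before attaching the linker, since its amino group can couple too.

6. Next time, replace HCl with acetic acid. Start from the free base, because a hydrochloride salt would bring chloride back.

Alternatively, dissolve the substrate in ethanol at about 20 mL per mmol, add wet Raney nickel in portions, and add about eight equivalents of hydrazine dropwise. Stir vigorously under vented nitrogen at room temperature for about an hour. Filter through Celite and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet.

The evidence for chlorination is narrow, and its extent, position and mechanism are unsettled, so measure it in your own crude.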